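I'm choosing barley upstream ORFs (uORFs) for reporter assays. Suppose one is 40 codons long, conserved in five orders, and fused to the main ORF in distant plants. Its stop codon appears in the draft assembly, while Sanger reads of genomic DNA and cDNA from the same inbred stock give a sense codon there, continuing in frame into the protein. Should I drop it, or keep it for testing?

Rejecting on fusion can be risky, because a rule describing typical positives also removes real exceptions. Genuine plant regulators can be fused in about a quarter of homologous transcripts, so distant fusions alone wouldn't decide this.

For that loss to occur, though, there must be a separate uORF to lose. Yours ends only at a stop codon that is absent from both the plant's DNA and its RNA. An assembly error has split one coding sequence in two, and the fused homologues agree with the corrected reading. Drop the candidate, and annotate those codons as the protein's N-terminus.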